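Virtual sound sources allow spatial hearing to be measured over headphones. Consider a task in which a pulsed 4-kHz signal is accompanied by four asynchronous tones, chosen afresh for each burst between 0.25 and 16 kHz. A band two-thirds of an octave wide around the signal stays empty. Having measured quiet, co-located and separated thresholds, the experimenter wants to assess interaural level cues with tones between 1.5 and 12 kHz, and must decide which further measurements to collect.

The new range requires its own co-located baseline. Restricting a sparse random masker to about three octaves around the signal can raise that baseline by roughly 20 dB, because the signal becomes hard to segregate. The increase in nearby energy, 10 log10(5.33/2.33), accounts for less than 4 dB.

First, subtract each listener's quiet threshold from the masked thresholds. People with little masking have the most to lose, whereas heavily masked people may barely change. Second, measure an energetic reference with the same tone count, level and timing, placing the tones within a third of an octave of the signal. Expect the restricted, co-located threshold to lie near this reference, and start tracks above it. Third, interleave the ranges and calculate co-located minus separated threshold within each. Borrowing the broadband baseline could make a real spatial benefit look like a penalty.

Inspect individual results for floor effects before interpreting small release. Strong masking does not guarantee release either, particularly with high-pass maskers. Evidence for the size of the shift is limited, so pilot it on the headphone system.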